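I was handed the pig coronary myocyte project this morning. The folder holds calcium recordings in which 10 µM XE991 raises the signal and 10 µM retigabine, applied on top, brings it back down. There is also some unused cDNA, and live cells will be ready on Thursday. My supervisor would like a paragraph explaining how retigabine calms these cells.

Traces like these can arise when a blocker spares channels that an opener then stimulates. With Kv7.5 in the channel, this XE991 dose leaves around half the current, and retigabine can more than replace the loss. With Kv7.4, little would return. So I can't claim a second target yet. I'll quantify subunit transcripts, measure the fraction of current surviving XE991, and multiply it by retigabine's fold enhancement at the same voltage. A product near or above one makes Kv7 a sufficient explanation. Reports elsewhere conflict, so I'll test both drugs together under clamp on Thursday.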